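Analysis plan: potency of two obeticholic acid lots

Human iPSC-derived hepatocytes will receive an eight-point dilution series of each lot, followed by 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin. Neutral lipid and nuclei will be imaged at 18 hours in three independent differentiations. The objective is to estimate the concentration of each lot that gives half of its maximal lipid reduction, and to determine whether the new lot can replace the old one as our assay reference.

The full cocktail will be used throughout. This palmitate load is a problem when TUDCA rescue is used to probe ER stress, because the lipid reduction TUDCA produces at 0–50 µM is absent at 200 µM. The compound here is obeticholic acid, which gives a clear dose response at 200 µM, and the endpoint is its potency. Lower loads would shrink the signal without serving that objective.

1. Both lots will be run on every plate, with replicate wells in randomized positions. Each plate will carry cocktail-plus-vehicle and carrier-only controls, with albumin and solvent matched across wells.
2. Lipid per cell will be calculated as integrated droplet intensity divided by nuclear count, using the same segmentation settings for both lots.
3. Nuclear counts will also be examined separately. Concentrations causing cell loss beyond a limit fixed in advance will be reported and left out of the fit, so that toxicity is not scored as activity.
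4. Percent reduction will be calculated within each plate as 100 × (V − T) / (V − C), where V is the mean for cocktail plus vehicle, T is the treated well and C is the carrier mean.
5. A four-parameter logistic curve will be fitted against log concentration for each lot in each differentiation. The midpoint, slope and maximal reduction will be recorded. If a plateau is poorly defined, the dilution range will be adjusted and the run repeated.
6. The ratio of new-lot to old-lot midpoints will be calculated for each differentiation. Its geometric mean and confidence interval will be derived on the log scale, with the differentiation as the unit of replication.

Potency will be reported for the stated cocktail at 18 hours. The new lot will be adopted if the interval lies within the laboratory's preset acceptance range and the maximal reductions are comparable.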